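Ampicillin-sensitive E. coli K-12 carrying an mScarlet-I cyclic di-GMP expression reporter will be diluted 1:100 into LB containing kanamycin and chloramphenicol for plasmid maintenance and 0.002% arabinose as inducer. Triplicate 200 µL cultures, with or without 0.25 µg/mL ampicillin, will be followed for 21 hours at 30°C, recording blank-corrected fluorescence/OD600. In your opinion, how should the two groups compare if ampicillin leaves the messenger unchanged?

Fluorescence/OD600 approximates reporter content per unit biomass. Both groups share the medium, inducer and selection antibiotics, so with the messenger unchanged, a difference would require ampicillin to affect the ratio by another route.

The obvious candidate in a sensitive strain is reduced growth, which could lower the denominator. However, the inhibitory concentration for K-12 is roughly 2–8 µg/mL, about 8 to 30 times this dose, so growth should be close to normal, with little lysis. A slightly smaller population would also make less total fluorescence, largely cancelling in the ratio. A substantial false rise would need marked slowing or lysis, which is unlikely at 0.25 µg/mL and would be evident in the recorded density curves.

The ratio will be noisy early, when density is near the blank, and may change with induction and growth phase, but both groups share those effects. The treated and untreated curves should essentially overlap throughout the 21 hours, giving a fold change of about 1 within replicate scatter.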